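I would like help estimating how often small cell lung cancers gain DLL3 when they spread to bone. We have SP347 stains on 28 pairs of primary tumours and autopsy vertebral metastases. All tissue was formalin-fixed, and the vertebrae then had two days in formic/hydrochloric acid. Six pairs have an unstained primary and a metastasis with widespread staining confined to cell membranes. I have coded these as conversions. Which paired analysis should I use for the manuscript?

Recode those six metastases as "indeterminate, possible decalcification artefact" before any analysis. Prolonged formic/hydrochloric acid can give negative cells membranous SP347 staining, whereas real expression is typically granular and cytoplasmic. Only your metastases had acid, so processing could mimic conversion. Acid also weakens true signal, so do not recode them as negative or trust apparent losses.

Seek undecalcified or validated, gently decalcified tumour, ideally from those lesions, since restaining cannot help. Estimate conversion from reliably classified pairs and report how many remain unresolved. The limited cell-line evidence supplies no correction factor.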